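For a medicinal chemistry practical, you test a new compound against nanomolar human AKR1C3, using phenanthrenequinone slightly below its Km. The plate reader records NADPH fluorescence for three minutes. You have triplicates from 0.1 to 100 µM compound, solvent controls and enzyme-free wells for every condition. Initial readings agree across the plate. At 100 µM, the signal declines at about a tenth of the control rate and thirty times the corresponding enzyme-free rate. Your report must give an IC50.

A fluorescence slope measures enzyme activity reliably when it clearly exceeds its matched blank and the signal per unit of NADPH is consistent between wells.

**Question 1. Under what circumstances would an experiment like this mislead you?**

Trouble comes when a slow substrate is paired with an inhibitor that dims NADPH, as with etiocholanolone and indomethacin for this enzyme. Low substrate and inhibition shrink an already shallow slope until blanks can fade faster than complete reactions. Subtraction then yields negative or wildly high activities, even if the Km curve looked excellent. Separate NADPH standards at each dose merely rescale those numbers. The remedy in that case is to stop the reactions and measure product by chromatography and mass spectrometry.

**Question 2. Does your plate have that problem?**

It does not. The most strongly inhibited reaction still runs thirty times faster than its blank, so even a sizeable error in that blank would barely move the answer. The matching initial readings also show that the compound does not dim NADPH appreciably. You can use the fluorescence data as they stand.

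**Question 3. How do you obtain the value for your report?**

1. Fit a straight line to the early, linear part of each trace, counting signal loss as positive.
2. Subtract the mean enzyme-free slope at the same compound concentration to obtain v.
3. Treat the solvent controls likewise to obtain v₀.
4. Convert each replicate to percent activity, 100 × v/v₀.
5. Fit activity = 100/[1 + ([I]/IC50)^h], where [I] is the compound concentration and h is the slope factor.
6. Confirm that the doses bracket the midpoint and that the IC50 lies well above the enzyme concentration.
7. Report the IC50 with its confidence interval, the readout, and the substrate and its concentration.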